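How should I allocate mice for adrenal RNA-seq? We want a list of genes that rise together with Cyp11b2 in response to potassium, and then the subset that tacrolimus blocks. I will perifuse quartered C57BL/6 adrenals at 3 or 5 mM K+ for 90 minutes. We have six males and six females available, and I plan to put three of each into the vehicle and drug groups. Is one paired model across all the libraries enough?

Change the allocation before paying for libraries, and use six females in each group. Your gene list depends on Cyp11b2 being induced. This stimulus roughly doubles it in female fragments, but you should expect it to stay flat in male ones. Averaging over both could cut the apparent response by about half and add scatter, making its reversal by tacrolimus harder to detect.

Give the females potassium-deficient food (below 0.02%) the night before. That is how the assay is known to work, though the step has not been shown to be essential. Stimulate one gland per mouse and hold the other at 3 mM. Start vehicle or 10 nM tacrolimus an hour before stimulation and keep it flowing.

Next, check a little of the RNA by qPCR. Calculate 2^(−ΔΔCt) for each stimulated gland relative to its partner, and sequence once the vehicle group averages near 2 and the tacrolimus group near 1.

The lack of a male response rests on limited evidence. You can test your males by qPCR too, but analyze them separately.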